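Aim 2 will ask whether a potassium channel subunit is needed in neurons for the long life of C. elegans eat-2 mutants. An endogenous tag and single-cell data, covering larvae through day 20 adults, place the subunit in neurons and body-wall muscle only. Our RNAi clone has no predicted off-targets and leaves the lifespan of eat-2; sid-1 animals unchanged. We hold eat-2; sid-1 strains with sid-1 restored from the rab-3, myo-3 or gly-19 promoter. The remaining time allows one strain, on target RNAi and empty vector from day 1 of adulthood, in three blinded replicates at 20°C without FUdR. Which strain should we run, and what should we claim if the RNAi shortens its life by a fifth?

Your aim concerns neurons, and the subunit appears only there and in body-wall muscle. Restoring sid-1 from rab-3 should let neurons import the RNAi trigger, whereas myo-3 would test muscle and gly-19 would test the intestine, where you detect no target.

The obvious worry is that knockdown might reach beyond neurons. A rab-3 transgene could have some intestinal expression, but silencing there should be harmless if the subunit is absent, and your expression data extend well into old age. Muscle is the relevant alternative, yet it should remain unable to import the trigger without SID-1, and there is no particular reason to expect this promoter to supply it there.

The unchanged lifespan of eat-2; sid-1 animals also argues against toxic bacteria or an effect independent of RNA uptake. Off-target silencing is unlikely given the clone's predicted specificity. Reduced feeding and inefficient neuronal RNAi could weaken knockdown, but those would undermine a negative result much more than the shortening you describe. Starting in adulthood largely removes developmental explanations.

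Without FUdR, a neuronal defect could impair egg laying and cause early deaths through internal hatching, which could masquerade as faster ageing. There is also a limit on interpretation: every animal carries eat-2, so you cannot tell whether the same knockdown would shorten normal lifespan equally.

Run the rab-3 strain, recording internal hatching in both arms and censoring it under a rule fixed in advance. If lifespan consistently falls by a fifth across the three replicates, claim that the subunit is needed in adult neurons for the full lifespan of eat-2 mutants. State that this does not establish a specific role in the extension caused by dietary restriction, and that a contribution from muscle remains untested. I am confident in the strain choice and reasonably confident in the neuronal attribution, which rests on the promoter behaving as expected.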